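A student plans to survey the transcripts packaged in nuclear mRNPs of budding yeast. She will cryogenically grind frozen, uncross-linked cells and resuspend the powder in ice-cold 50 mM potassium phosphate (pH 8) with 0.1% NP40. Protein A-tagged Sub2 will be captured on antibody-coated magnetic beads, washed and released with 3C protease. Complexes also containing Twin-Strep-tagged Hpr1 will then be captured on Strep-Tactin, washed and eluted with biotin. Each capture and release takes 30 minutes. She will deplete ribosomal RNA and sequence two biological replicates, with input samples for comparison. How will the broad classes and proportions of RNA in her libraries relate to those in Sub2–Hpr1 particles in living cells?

Let's start with rough numbers. A yeast cell holds about 200,000 ribosomes and a few tens of thousands of mRNAs. If a message spends a minute or two in the nucleus and lives ten to twenty minutes, we have perhaps a few thousand nuclear mRNPs. Grinding therefore mixes our target with about ten times as much cytoplasmic mRNA, plus some mitochondrial RNA.

Could that swamp us? For passive carryover to rival the target, about a tenth of the cytoplasmic mRNA would have to survive purification as efficiently as the real particles. If each capture enriches roughly thirty- to a hundredfold, with specific release leaving sticky material on the beads, we gain a thousandfold or more. Cytoplasmic and mitochondrial messages become minor, and depletion handles most residual rRNA.

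Could the proteins instead change partners? Without cross-linking, they have about two hours, much longer than a particle's nuclear lifetime. However, turnover in the cell is driven by ATP-dependent remodelling and export, which largely stop in cold, diluted lysate. Sub2 needs ATP to grip new RNA tightly, and a contaminant must also acquire Hpr1 to be recovered. Meanwhile, existing particles are held together by many protein and RNA contacts, which mild, low-salt buffer favours. Some exchange and loss are likely, but replacing most of the RNA would take wholesale reassembly.

We should therefore expect the libraries to reflect the broad composition of the native particles reasonably well. They should be dominated by nuclear-encoded, protein-coding polymerase II transcripts, with a smaller noncoding share and little mitochondrial RNA. Abundance should broadly track input, with enrichment of unspliced and unstable nuclear transcripts supporting a nuclear origin. The proportions will be approximate, since longer RNAs yield more reads, very short RNAs are poorly captured, and depletion prevents us from measuring the rRNA share.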